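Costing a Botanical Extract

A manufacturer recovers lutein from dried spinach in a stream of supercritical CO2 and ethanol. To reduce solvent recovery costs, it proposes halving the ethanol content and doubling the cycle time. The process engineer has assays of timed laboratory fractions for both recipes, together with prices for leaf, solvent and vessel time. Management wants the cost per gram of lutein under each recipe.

Unit cost is batch cost divided by product recovered, so the yield forecast must come first. Treating extractable lutein as a fixed property of the leaf can make the lean recipe look falsely cheap. A weaker solvent may level off at a lower yield, or it may continue extracting and almost draw level. The literature shows both, and the engineer must check the actual feedstock.

Using calibrated fractions that span at least twice the normal cycle, plot cumulative yield per gram against F = flow × time / feed mass. Fit Y = A × (1 − exp(−kF)), assigning each recipe its own plateau A and rate constant k. Evaluate each curve at the F that the production vessel will deliver, and calculate

unit cost = batch cost / (feed mass × Y).

Credit the longer cycle only with the gain on the lean recipe's own curve. Once that curve is flat, doubling adds roughly a tenth. A large vessel receiving little solvent per gram may still be on the rising portion and gain considerably more.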